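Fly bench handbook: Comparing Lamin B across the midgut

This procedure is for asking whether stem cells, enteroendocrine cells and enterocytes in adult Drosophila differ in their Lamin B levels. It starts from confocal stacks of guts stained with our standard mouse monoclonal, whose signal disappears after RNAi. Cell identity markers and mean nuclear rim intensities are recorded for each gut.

1. Co-stain several guts with a second Lamin B antibody, choosing another host and epitope. Our monoclonal could label all the right nuclei yet detect the protein poorly in one cell type.
2. Measure both channels in the same nuclei and order the cell types separately for each. More flies or percentile scores cannot correct a consistently wrong order.
3. Call a difference expression only when both antibodies show it and it clearly exceeds their disagreement. Otherwise, name the reagent and report labeling intensity, because the stains alone cannot tell you which is right.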